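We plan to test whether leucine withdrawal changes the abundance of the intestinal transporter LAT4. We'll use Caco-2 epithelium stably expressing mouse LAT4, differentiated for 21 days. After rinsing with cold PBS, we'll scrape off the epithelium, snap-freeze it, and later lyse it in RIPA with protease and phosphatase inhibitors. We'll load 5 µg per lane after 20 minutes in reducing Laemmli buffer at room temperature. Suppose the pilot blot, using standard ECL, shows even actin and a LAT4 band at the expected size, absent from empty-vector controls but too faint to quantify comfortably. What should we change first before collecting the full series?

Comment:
A band at the expected size that disappears in empty-vector cells tells us the antibody is seeing mouse LAT4, so we have little reason to replace it. The question is whether we are losing the transporter somewhere or simply putting too little on the gel.

Aggregation would be the usual suspect for a protein with this many membrane spans, but that is mainly a consequence of boiling, and our twenty minutes at room temperature already avoids it. Degradation also seems unlikely with a cold rinse, snap-freezing and inhibitors in the lysis buffer. Even actin cannot prove that LAT4 survived intact, but nothing described, such as smaller specific bands, suggests otherwise.

Could the harvest leave it behind? LAT4 is basolateral, and differentiated Caco-2 cells grip their support firmly. Still, scraping collects the sheet with its extensive lateral membranes, and the detergents in RIPA generally dissolve transporters of this kind adequately. Membrane enrichment would strengthen the band, but it would add variable recovery to every sample. It could also confuse redistribution after leucine withdrawal with a change in total abundance, which is what we want to measure.

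That brings us to the load. Five micrograms of whole-cell lysate is small for a transporter, even a stably expressed one, and a mature monolayer should provide plenty to spare. Four times as much is well within the capacity of an ordinary lane and should lift a visible band into a usable range, with room to detect a decrease. A more sensitive substrate could help too, but it can brighten background along with signal, and we have no shortage of material pushing us that way.

We will raise the load to about 20 µg and keep the preparation as it is, which is very likely to be enough. The one risk worth checking is saturation, especially of actin, so we will run the existing pilot lysate at 5, 10, 20 and 30 µg to confirm that both signals scale, then collect the full series.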